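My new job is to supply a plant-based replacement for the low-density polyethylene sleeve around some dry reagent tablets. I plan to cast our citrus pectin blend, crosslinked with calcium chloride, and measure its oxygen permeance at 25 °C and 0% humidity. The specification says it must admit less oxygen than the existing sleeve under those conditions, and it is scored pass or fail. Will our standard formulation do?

The counter-ion becomes important when a film has to block dry oxygen better than the chloride version can. Then I'd substitute propionate or acetate at equal calcium and verify the benefit, since it isn't uniform between laboratories. My benchmark, though, is low-density polyethylene. The chloride film already outperforms that by roughly a thousandfold when dry, so further improvement wouldn't change a pass into anything better. I'll keep calcium chloride, inspect the films for defects, and measure them beside the existing sleeve to document the pass.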